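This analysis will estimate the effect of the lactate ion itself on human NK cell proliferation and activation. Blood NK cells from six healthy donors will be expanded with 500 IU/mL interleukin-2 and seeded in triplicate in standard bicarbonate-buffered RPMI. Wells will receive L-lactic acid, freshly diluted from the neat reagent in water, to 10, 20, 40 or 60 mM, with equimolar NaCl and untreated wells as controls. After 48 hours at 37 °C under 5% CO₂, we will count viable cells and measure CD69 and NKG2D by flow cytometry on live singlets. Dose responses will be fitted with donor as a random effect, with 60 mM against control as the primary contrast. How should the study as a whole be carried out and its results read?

I first ask what separates a treated well from its NaCl control. Lactic acid brings one proton with each lactate, whereas NaCl brings none, so acidity cannot cancel. Could the medium absorb it? RPMI contains about 24 mM bicarbonate and 6 mM phosphate. Under 5% CO₂, I roughly estimate pH 7.1 to 7.2 at 10 mM acid and 6.6 to 6.8 at 20 mM. At 40 and 60 mM the bicarbonate is exhausted, and pH falls to around 4 to 4.5, somewhat higher with serum. The incubator cannot restore it.

Two days at that pH should kill essentially all the NK cells. The primary contrast would measure acid killing, with too few live cells for meaningful CD69 or NKG2D values. Even the lower doses would confound lactate with pH.

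Would sodium L-lactate have the same problem? With a pKa near 3.9, it is almost entirely ionised and will not appreciably acidify the medium. Uptake with protons can lower cytosolic pH, but at neutral external pH I expect a modest, largely regulated shift that is part of lactate exposure itself. The salt does add about 120 mOsm/kg at 60 mM, which could affect the cells, but equimolar NaCl then matches both sodium and osmolality.

As written, the study would show a steep decline that cannot be attributed to the lactate ion. I would substitute sodium L-lactate, or lactic acid neutralised with NaOH before addition, and confirm matching pH after CO₂ equilibration and at 48 hours. I would keep the donor model and make 60 mM lactate against 60 mM NaCl the primary contrast, with untreated wells revealing the salt effect. I would also report viability and add a division dye, since counts combine death and proliferation. Lower division or marker expression in live cells relative to matched NaCl would then support a lactate effect.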